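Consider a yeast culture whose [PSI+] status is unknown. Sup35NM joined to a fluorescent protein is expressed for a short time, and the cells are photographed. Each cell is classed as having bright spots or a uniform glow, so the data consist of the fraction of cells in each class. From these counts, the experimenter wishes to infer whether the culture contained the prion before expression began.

A microscope records every fluorescent molecule, whether or not it remains attached to Sup35NM. Thus, diffuse signal = soluble intact fusion + fluorescent fragments. Only the first term reflects recruitment into aggregates, so a large second term can hide them. This probably explains why [PSI+] strains usually look diffuse with Sup35NM-mCherry, although the mechanism is unproven. It follows that uniform fluorescence alone cannot establish [psi-]. Use Sup35NM-GFP or Sup35NM-TagRFP-T, and accept a negative only when that same construct, identically induced, reveals existing aggregates in a known [PSI+] strain.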